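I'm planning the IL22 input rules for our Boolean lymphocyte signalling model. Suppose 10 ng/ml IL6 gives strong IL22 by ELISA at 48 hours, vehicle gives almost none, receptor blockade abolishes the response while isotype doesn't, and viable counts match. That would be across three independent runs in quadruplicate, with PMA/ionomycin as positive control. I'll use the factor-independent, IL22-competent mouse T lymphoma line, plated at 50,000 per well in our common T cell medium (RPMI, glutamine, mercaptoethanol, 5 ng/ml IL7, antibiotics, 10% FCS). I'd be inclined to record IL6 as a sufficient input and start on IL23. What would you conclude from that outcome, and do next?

Your 10 ng/ml of IL6 is roughly 0.5 nM, and the 5 ng/ml of IL7 already in the medium is roughly 0.3 nM. Assuming 200 µl per well, that is about 700,000 IL7 molecules per plated cell, against receptors that typically number in the thousands. So the stimulated cells receive two cytokines at comparable signalling doses, and you cannot count on the IL7 being used up early.

The controls settle a good deal. Matched viable counts exclude extra cells as the explanation, blockade against isotype ties the response to the IL6 receptor, and three independent runs make chance unlikely. The nearly silent vehicle wells show that IL7 alone does little. But every well contains IL7, so the rules "IL6" and "IL6 AND IL7" predict exactly the same results, including the loss on blockade.

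Factor independence tells you that the line grows without IL7, but it may still respond to it. IL6 acts mainly through STAT3, while IL7 can supply STAT5 and PI3K activity, and IL22 expression might need both inputs. I can't say that it does, but a Boolean model would then give the wrong output whenever IL7 was off. Serum is also a background, though its cytokines are generally far below this deliberate dose, and it can reasonably remain part of the model's fixed context.

Happily, these cells should tolerate losing IL7, so the question is cheap to resolve. Wash them, passage them in IL7-free medium to let existing signalling decay, then compare vehicle, IL6, IL7 and both, with the same 48-hour ELISA and viable counts. If IL6 alone clears your threshold for IL22 being on, record it as sufficient, even if IL7 boosts the amount. If only the combination does, write the AND rule.

For now, I would conclude that IL6 induces IL22 in the presence of IL7, and run that four-condition comparison before starting IL23, which would otherwise inherit the same ambiguity.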